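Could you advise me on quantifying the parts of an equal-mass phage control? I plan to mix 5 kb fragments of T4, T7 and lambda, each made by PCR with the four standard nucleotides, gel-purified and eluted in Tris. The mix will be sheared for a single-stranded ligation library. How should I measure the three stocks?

Leftover primers are the usual concern, but your gel purification removes them.

What catches my eye is that one assay must compare DNA from different sources. Assays can overlook variants, as when primers for a cattle bacterium's drug-target gene miss a divergent copy carrying the important mutation. Native T4 DNA, with its glucosylated hydroxymethylcytosine, appears to read about threefold low on Qubit. It gets over-added and takes roughly two to three and a half times its intended share of ligation reads, although displacement amplification would nearly erase it.

That requires the modified bases to be present. PCR with standard nucleotides copies T4's sequence using plain cytosine, so your three fragments are chemically alike. Measure each with the Qubit double-stranded DNA assay and combine equal masses.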